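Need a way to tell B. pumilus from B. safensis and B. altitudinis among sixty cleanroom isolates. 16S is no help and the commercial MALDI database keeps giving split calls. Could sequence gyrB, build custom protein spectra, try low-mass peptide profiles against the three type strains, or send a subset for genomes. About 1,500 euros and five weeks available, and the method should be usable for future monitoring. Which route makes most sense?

Sequence gyrB for all sixty, then use those identities to build a custom protein MALDI library for monitoring. Bidirectional Sanger sequencing should cost roughly 600 to 900 euros and take two weeks. Assign species in a tree with type strain sequences, because database names in this group are often wrong.

Spend the remainder on three or four genomes covering the main clusters and any ambiguous isolate, using about 95 to 96% ANI as the species boundary.

Build the library from around five diverse isolates per species, using formic acid extracts of young cultures, since spores distort spectra. Collect about 20 spectra each and test the remaining isolates blind. Keep gyrB for any persistent split calls.

I'd skip peptide profiling, as three type strains cannot show the variation within each species. The B. pumilus type strain can lack the pumilacidins that other strains make, so genuine B. pumilus isolates could match it poorly.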